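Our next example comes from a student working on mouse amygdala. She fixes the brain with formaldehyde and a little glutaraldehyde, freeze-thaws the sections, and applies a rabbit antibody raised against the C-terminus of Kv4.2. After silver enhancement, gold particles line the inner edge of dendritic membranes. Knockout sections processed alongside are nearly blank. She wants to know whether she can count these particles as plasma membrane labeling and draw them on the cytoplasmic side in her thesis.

When should the side of the membrane give us pause? Recall K57/1, the monoclonal raised against an extracellular loop of this same channel. In aldehyde-fixed rodent amygdala it specifically labels the cytoplasmic side, for reasons nobody has established. Someone who wrote a counting rule from its immunogen would search the outer surface and discard most of the real signal.

Now look at what our student used. Her antibody recognizes the C-terminus, which lies in the cytoplasm. Topology predicts label inside, C-terminal labeling of Kv4.2 in fixed tissue is known to lie inside, and that is where her particles are. Freeze-thawing gave the reagents access, and the blank knockout shows that the signal depends on Kv4.2. She has no disagreement to resolve.

So she goes ahead as usual. She chooses cleanly cross-sectioned membranes, counts particles within a fixed distance that allows for the size of the antibody complex, and divides by membrane length. She measures background in the knockout by the same rule. In her thesis, she draws the label on the cytoplasmic side.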